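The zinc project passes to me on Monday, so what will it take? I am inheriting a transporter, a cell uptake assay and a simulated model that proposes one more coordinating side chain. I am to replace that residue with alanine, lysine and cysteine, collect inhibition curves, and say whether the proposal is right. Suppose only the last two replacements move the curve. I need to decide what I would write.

A rushed report would say "ligand confirmed, with water filling in for alanine," and I could be naming a bystander. The dopamine transporter gives that very pattern in cultured cells: zinc potency drops severalfold with lysine or cysteine at a residue that probably lies outside the site. I'll assume my protein is capable of the same. Nor can I lean on the simulation, since a wrong model can be stable.

I still need sound curves, which means checking surface levels and basal uptake, including wild type and a known-ligand mutant, and separating high-affinity inhibition from background. But those only characterize the mutants.

What I need most is a distance, especially as different labs get different results. I'll look for an experimental structure containing zinc and measure to my side chain. Roughly 2–2.5 Å would support it even though alanine does nothing. Anything much longer would send me to closer residues.

Until I have that evidence, I'll write "contact unassigned," and my first follow-up will be alanine at the other candidates, looking for weakened high-affinity inhibition.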